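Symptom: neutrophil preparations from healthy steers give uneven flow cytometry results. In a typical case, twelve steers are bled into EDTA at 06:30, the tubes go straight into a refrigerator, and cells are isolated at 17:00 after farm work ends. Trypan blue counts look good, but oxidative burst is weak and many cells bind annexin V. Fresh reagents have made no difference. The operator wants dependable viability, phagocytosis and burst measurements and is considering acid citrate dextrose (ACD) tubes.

Likely cause: the blood has waited too long. Neutrophils are short-lived, and refrigeration does not hold them for a working day. Viability stays near 90% for about three hours, is borderline against an 80% threshold by six, and usually fails by twelve, when a third or more of the cells may be apoptotic. Burst weakens from about six hours. Trypan blue misses the early damage because early apoptotic cells still exclude it. Buying ACD tubes will not gain time.

Remedy:

1. Move isolation to no later than three hours after the first steer is bled. For a 06:30 start, the deadline is 09:30. This is the essential correction.
2. Subtract packing, travel, handover and a safety margin from those three hours. If they total 110 minutes, bleed for at most 70, and put the remaining steers in another batch.
3. Send the tubes by courier if staff must stay. Alternatively, isolate at the farm, or bleed just before leaving if the interval since feeding can be kept constant.
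4. Log each tube's wait and keep waits similar across treatments, because phagocytosis readings can change even inside the limit.
5. Identify neutrophils with a granulocyte marker, removing only debris by scatter so that dying cells stay in the count. Report the fraction of all neutrophils negative for both annexin V and propidium iodide.
6. Use one stated glucose concentration. Adding glucose raises burst but may hide impairment, so consider running the assay with and without it.

Confirm the fix by drawing two tubes per steer and isolating one immediately and the other at the longest scheduled wait. Count individual passes, and keep plotting outcomes against waiting time in later runs. The timings rest on limited evidence from healthy heifers, so this check matters, especially for sick or lactating animals or other temperatures.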